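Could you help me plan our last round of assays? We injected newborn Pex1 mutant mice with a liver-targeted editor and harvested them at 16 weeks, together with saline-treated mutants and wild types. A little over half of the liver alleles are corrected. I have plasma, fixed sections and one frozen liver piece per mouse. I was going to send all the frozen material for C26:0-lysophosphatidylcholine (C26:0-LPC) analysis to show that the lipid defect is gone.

You have one frozen piece per mouse, and it is all headed for the marker least likely to move. Expect C26:0-LPC to resemble the saline group in both liver and plasma, even if total liver C26:0 is nearly normal. The total sums chains from many lipids, whereas this minor species has its own turnover and may be replenished by unedited tissues.

1. Pulverize each piece while frozen and divide it before shipping anything.
2. Give priority to hydrolyzed total fatty acids and C27 bile acid intermediates. Hepatic C26:0, diet-derived phytanic and pristanic acids, and the liver-made intermediates should approach wild type.
3. Use the remainder for LPC, and report it whatever it shows.
4. For markers that distinguish your controls, estimate rescue as (saline − edited) / (saline − wild type), with confidence intervals.
5. Assess histology and the peroxisomal membrane protein ABCD3 in your sections.

If the sections and responsive lipids recover, you can claim liver correction despite unchanged LPC. If they remain abnormal, suspect insufficient correction. Why LPC persists, and whether it causes harm, is unknown, and you would need older animals to learn whether it eventually falls.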